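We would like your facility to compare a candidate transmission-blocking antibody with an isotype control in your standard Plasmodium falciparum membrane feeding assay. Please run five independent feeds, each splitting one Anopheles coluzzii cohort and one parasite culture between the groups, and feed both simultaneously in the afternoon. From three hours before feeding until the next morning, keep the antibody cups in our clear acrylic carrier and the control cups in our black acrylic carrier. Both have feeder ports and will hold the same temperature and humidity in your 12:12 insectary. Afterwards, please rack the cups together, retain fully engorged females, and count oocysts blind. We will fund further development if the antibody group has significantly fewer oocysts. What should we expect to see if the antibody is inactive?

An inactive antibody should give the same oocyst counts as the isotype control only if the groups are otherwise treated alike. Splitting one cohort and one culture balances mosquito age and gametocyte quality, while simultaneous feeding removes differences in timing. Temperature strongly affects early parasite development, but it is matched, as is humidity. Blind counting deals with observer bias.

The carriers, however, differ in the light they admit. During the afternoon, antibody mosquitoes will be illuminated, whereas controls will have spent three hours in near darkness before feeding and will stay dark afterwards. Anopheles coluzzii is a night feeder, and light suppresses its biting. Fewer females may therefore feed in the clear carrier, although discarding those not fully engorged should leave broadly comparable meals. The remaining question is whether equal meals guarantee equal infection. They need not, because the lighting differs for hours afterwards, while the parasites are establishing themselves in the midgut. Since the antibody always occupies the clear carrier, any such influence would recur in all five feeds and be indistinguishable from blocking.

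The design reveals that confounding, but cannot reveal which group benefits. That part has been observed experimentally: darkness around an afternoon feed tends to raise both oocyst prevalence and intensity without noticeably changing meal size. Why it does so is unresolved, and support beyond a single colony is limited. Splitting one antibody-free feed between the carriers would give a first local check.

The likely result with an inactive antibody is thus a false reduction in oocysts, of uncertain size. House both groups together in the black carrier until the next morning, after which they should differ only by sampling noise.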